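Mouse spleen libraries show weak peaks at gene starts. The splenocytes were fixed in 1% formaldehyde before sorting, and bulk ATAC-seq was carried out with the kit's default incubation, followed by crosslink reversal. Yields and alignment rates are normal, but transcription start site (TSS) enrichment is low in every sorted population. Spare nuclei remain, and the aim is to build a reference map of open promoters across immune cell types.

Check the tagmentation temperature first. Kits normally specify 37 °C, which favours TSS enrichment in native nuclei. Formaldehyde-treated nuclei respond the opposite way, and 55 °C can raise their score by around half. Swapping Nextera for Omni buffer, or changing to another Tn5 of equal activity, is unlikely to help.

The benefit is not established for mouse splenocytes, so confirm it as follows.

1. Tagment matched aliquots for 30 minutes in a thermocycler, one set at 37 °C and another at 55 °C.
2. Incubate with SDS and proteinase K for 15 hours at 65 °C and 1,000 rpm, then purify, amplify and sequence lightly.
3. Score each library as maximum aggregate TSS coverage divided by coverage 2 kb out.
4. Review mitochondrial content, target promoter coverage and the share of nuclear reads in a common peak set. That share can stay level even when promoters improve.

If 55 °C wins, adopt it for every population and sequence deeper to offset the added mitochondrial reads. Expect a small loss at enhancers, and treat any advantage at CTCF sites as uncertain.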